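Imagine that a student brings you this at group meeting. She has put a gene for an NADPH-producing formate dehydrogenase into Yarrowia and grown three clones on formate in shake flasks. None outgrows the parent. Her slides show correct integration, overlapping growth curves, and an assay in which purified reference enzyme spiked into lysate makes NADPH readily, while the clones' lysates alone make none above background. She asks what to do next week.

Now, when should you distrust a flat growth result like this? You should when the added enzyme is working. Formate interferes with respiration, and additional NADPH can then raise reactive oxygen species until the harm offsets the help. In that case you would grow both strains with and without an antioxidant and look for a gain peculiar to the protected construct. Different labs see different responses, so you would also check oxidant levels in your own strain.

But look at her assay. The reference enzyme works, even in lysate, and her clones have no activity. They are making no extra NADPH, so they get neither its benefit nor its oxidative cost. The obvious reading is right: they grow like the parent because they lack a functioning enzyme.

Send her off to do ordinary troubleshooting. She should sequence the cassette, check for transcript, and blot the soluble and insoluble fractions. Depending on what she finds, she can change the promoter, the codon usage or the enzyme itself. Once she has activity, she repeats the growth comparison.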